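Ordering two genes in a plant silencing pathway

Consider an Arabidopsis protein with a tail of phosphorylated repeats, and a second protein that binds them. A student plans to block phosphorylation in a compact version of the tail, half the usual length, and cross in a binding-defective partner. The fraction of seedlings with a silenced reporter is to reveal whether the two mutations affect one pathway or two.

Build the phosphorylation-blocking allele at native repeat number before assigning pathways. Halving the tail is an additional mutation, so the proposed cross yields a triple mutant. In fission yeast Spt5, shortening turns apparent epistasis with a partner mutation into strong synergy, although the short, unsubstituted control looks normal. Plant proteins may differ, but a normal control cannot establish that. Substitute every repeat at the endogenous locus, then score wild type, both singles and the double together. If the partner is tagged, pair its tagged wild-type form with each array allele. Draw the pathway from these full-length plants.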